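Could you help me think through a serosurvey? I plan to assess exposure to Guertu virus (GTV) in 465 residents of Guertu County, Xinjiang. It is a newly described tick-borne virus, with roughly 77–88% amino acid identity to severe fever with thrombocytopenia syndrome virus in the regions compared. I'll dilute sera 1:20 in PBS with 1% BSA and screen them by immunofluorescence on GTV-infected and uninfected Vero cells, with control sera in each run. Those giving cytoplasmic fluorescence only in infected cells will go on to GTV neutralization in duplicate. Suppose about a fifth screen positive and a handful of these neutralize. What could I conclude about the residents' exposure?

Let's follow a serum through the assay. PBS is benign, and BSA could absorb antibodies against bovine albumin, which would mainly reduce background. The slide, Vero cells and fluorescent conjugate can all contribute nonspecific signal, but the uninfected cells share those features. A 1:20 dilution is permissive, and infected cells can be stickier, so some weak positives may be spurious. That could trim our fifth, though it would hardly explain neutralization.

Fixation and permeabilization expose internal proteins, including the abundant, conserved nucleoprotein. Our screen therefore sees antibodies that cannot neutralize, and we shouldn't be surprised that only a handful pass the second test. In that test, complement or serum toxicity could distort the readout at low dilutions, but heat inactivation and serum-only wells deal with both.

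Now we come to the virus itself. Neutralization depends on the Gn and Gc glycoproteins, and at roughly 77–88% identity we should expect GTV and SFTSV to share neutralizing epitopes. Someone infected only with SFTSV could stain infected cells, leave uninfected cells dark and neutralize GTV in both duplicates, with every control behaving properly. We would need only a handful of such people, about 1% of the survey, to explain all the confirmations. We can't assume that SFTSV or another close relative is absent from a tick-exposed population in Xinjiang.

So we could report that about 20% have GTV-reactive antibodies and roughly 1% have GTV-neutralizing activity, consistent with exposure to GTV or a related virus. Neither figure is a GTV-specific infection rate. To narrow it down, we should titrate the positive sera against both viruses side by side. A titre at least fourfold higher against GTV would support probable GTV exposure, while similar titres would remain unresolved. Viral sequence from an acutely infected person would provide firm evidence of human infection.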